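What does it prove that something is present and looks healthy? Graft a binding motif onto a small protein, and you may get a beautifully stable helical bundle that hardly binds. Possibly its helices are misaligned. Either way, melting temperature cannot tell you which design works.

Now edit an essential bacterial gene. Cells with damaging changes may still turn up in early sequencing, probably because their enzyme had capacity to spare, and only later drop out. Each easy measurement asks less than the real job does.

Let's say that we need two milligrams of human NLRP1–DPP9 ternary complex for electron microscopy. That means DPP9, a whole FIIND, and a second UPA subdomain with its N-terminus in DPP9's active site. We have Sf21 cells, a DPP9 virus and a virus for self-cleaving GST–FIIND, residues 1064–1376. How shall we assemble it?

You could use those two viruses and watch the proteins purify together. But that is our stable bundle, or our lingering bacterium. It passes an undemanding test, and we would credit it with an assembly step that may never have occurred.

No analogy tells you which step, so you need a fact about FIIND. After cleavage, its halves can remain firmly joined, leaving too little UPA free. The weak binary complex gets through pull-down and gel filtration, then separates in SEC–MALS to leave DPP9 dimer.

Make a third virus, therefore, with SUMO fused directly to UPA residue 1213, and coinfect with all three. The cells' own proteases will uncover the correct N-terminus. Because published experience is mixed, keep a two-virus control and weigh both products by SEC–MALS. You want a leading peak at 250–265 kDa, rather than only 200.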